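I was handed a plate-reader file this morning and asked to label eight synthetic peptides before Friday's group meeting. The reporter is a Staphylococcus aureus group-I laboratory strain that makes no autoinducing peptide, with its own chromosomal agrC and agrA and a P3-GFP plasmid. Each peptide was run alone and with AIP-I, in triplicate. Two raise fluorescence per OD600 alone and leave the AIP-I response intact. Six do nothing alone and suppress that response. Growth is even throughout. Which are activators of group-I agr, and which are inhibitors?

Normally I would read a rise as activation and a fall as inhibition, which can mislead when AgrC and AgrA have been moved into Bacillus subtilis. There, a native inhibitor such as AIP-III can give roughly 70% of the cognate response, and basal AgrA activity can squeeze the window to about twofold.

These readings come from S. aureus itself, though, so nothing has to carry over between hosts. I will subtract vehicle, scale to the AIP-I response, and report two activators and six inhibitors at the dose tested.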